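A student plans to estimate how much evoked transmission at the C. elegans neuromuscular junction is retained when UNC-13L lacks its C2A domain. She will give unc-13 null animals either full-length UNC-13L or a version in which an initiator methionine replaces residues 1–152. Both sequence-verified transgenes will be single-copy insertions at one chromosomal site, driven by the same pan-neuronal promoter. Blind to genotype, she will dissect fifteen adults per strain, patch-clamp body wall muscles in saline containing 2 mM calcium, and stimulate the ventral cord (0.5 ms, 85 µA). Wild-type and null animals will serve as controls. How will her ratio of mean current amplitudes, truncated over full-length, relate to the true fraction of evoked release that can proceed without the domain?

I picture the truncated protein being made from the same promoter and chromosomal site as its full-length counterpart. Could it be degraded faster, leaving the terminal short? It loses a separately folding terminal domain while keeping the C1, C2B, MUN and C2C machinery, so I have little reason to expect the substantial loss needed to dominate the result. Poorer retention at the active zone is likelier, but that follows from losing RIM binding and belongs to the effect she wants to measure.

Next, the terminal is exposed by dissection, waits a few minutes in 2 mM calcium and receives a brief shock. Both strains experience the same handling, and the first response samples a rested vesicle pool. Could release saturate and hide a deficit? This calcium level drives strong release and may compress the difference somewhat, but concealing it would require the weakened synapse also to be near its ceiling, which seems unlikely. The muscle's receptors should report both strains' output similarly.

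I expect her ratio to approximate the true retained fraction, probably below one and well above the near-zero null value. It describes peak evoked release at 2 mM calcium, and integrating the same traces will show whether total release is better preserved.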